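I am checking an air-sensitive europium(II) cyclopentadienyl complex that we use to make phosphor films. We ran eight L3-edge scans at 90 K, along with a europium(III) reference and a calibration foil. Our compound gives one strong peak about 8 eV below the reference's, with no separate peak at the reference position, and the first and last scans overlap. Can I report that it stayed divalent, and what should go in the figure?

A hasty report might claim complete purity, which these scans cannot establish, but your oxidation-state assignment is right.

Peak position becomes unreliable when the extra electron occupies 5d, as in divalent gadolinium or holmium tris-cyclopentadienyl complexes. Their peaks shift by an electronvolt at most, so one checks whether the precursor's second-derivative minimum, 2–3 eV below the peak, has gone. You have europium, whose divalent ion is 4f⁷5d⁰. Its extra electron is in 4f, and your 8 eV separation is just what that should produce. You have no need for a shoulder analysis.

For the figure, calibrate against the foil, normalize both compounds the same way and plot them together. Mark both maxima, since Eu(III) contamination would appear at the higher one. Add the first and eighth scans in an inset to show that nothing grew there.

Then state that the complex was predominantly Eu(II), with no detectable oxidation over the scans. If you want a numerical limit on Eu(III), measure known mixtures to find the smallest amount you can see.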